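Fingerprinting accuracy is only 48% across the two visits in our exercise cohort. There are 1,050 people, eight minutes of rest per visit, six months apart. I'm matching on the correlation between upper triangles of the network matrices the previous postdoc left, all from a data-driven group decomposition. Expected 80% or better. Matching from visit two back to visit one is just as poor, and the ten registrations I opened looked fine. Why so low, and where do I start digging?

My bet is that the matrices have too few informative edges. The famous 90% figures came from about 126 people, longer scans and 268 nodes, so 48% among 1,050 needn't mean anything is broken.

Check the matrix size and type first. Twenty-five components give only 300 edges. Rebuild with 100 to 200 components or Schaefer 300, use regularised partial correlation, and subtract the group mean from each edge before matching. Confirm both visits used the same maps and node order. If the decomposition was PROFUMO, count the non-empty modes, since the classic version may keep only about 40. Try the stochastic version at 100 to 150, checking that the modes survive and matching actually improves.

Then rank each person's true match. Near misses suggest limited information, while essentially random ranks in a subset suggest mislabelled IDs or bad scans, so check those by batch and motion.

For a fairer benchmark, repeat the matching in random subsets of 100 people.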